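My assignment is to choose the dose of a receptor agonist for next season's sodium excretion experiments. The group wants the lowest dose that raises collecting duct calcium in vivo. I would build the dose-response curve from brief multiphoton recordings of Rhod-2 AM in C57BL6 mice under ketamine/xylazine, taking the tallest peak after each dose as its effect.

Some collecting duct cells spontaneously reach about three times their resting fluorescence, so my tallest peak could make an inactive dose look effective. Each dose needs a baseline as long as its response window, plus vehicle controls.

I also need dye in those cells. Subcapsular injection barely labels them, even with sulfinpyrazone, so I will infuse 10 µM by micropuncture at 5–10 nl/min for 15–20 minutes. I will build the curve from each mouse's change in peak size and frequency, and recommend the lowest dose that clearly outdoes vehicle.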